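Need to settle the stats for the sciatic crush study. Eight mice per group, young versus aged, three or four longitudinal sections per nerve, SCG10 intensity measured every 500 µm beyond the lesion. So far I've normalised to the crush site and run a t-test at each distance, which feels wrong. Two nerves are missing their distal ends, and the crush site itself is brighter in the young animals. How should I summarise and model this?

I'd fit one mixed model to the whole intensity profile, with the mouse as the unit, and drop crush-site normalisation from the main analysis. Dividing by a brighter crush site shrinks the young values and could hide a real difference.

- Subtract background and average the sections to give one value per mouse per distance. Raw intensities need matched staining and imaging. Otherwise, include batch as a factor, provided both ages appear in each batch.
- Log-transform if spread rises with the mean, then fit intensity ~ age * distance + (1 | mouse), with distance categorical. Add AR(1) correlation in nlme, since neighbouring points are related.
- Test age and the interaction, then report differences with confidence intervals, using Holm correction for individual distances. On the log scale, the interaction tests whether signal falls off differently, regardless of overall brightness.
- Keep both short nerves, leaving absent distances as missing, never zero. That's valid if the loss was a dissection accident.

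For a headline number, compare each mouse's distance to half its crush-site intensity using Welch's t-test, remembering that this conventional regeneration index inherits the normalisation problem. A nerve that ends before reaching half is censored and needs a survival-type comparison.

Plot individual mice behind the group means, report crush-site intensity separately, and put the normalised curves in the supplement.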